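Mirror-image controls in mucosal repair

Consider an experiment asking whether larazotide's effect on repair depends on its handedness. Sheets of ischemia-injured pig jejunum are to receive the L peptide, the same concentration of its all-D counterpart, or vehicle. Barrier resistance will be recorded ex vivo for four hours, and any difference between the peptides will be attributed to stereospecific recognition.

That inference requires knowing what each bath contains. The D control cannot be presumed intact: in this preparation its terminal glycines are removed, its lifetime is only roughly double the L peptide's, and its principal fragment is different. The arms thus differ in exposure and products as well as handedness.

Since outcomes vary among laboratories, first follow both parents over time by LC-MS, together with products shortened from one or both ends. Where breakdown occurs, base the comparison window on the measured half-lives and run a dose series instead of merely increasing the control.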